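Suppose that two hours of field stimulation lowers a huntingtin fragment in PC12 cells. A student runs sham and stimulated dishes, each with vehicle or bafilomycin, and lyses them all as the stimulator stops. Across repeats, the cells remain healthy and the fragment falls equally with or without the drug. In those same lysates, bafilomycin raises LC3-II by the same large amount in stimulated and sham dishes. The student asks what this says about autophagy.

An inhibitor experiment counts against a pathway when the effect survives a working block. With electrical stimulation, doubt arises if bafilomycin was checked only in resting cells, or if its LC3-II signal collapses during treatment. Such a collapse can be nearly complete, though how widely it occurs is unknown. A delayed harvest also leaves doubt, since the marker might accumulate afresh.

None of these concerns applies to the student's dishes. LC3-II was measured in the stimulated samples themselves, with no recovery period, and the drug's effect was undiminished. Dividing the drug-induced increase under stimulation by that under sham gives about one.

The conventional reading therefore stands. For each repeat, calculate fractional loss as 1 − (stimulated fragment level / sham fragment level), separately for vehicle and bafilomycin. Report the difference between these losses with its confidence interval, alongside the LC3-II blot. Equal losses argue that autophagic degradation is not the main cause of the decline. The student can move on to proteasomal degradation, secretion or reduced synthesis.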